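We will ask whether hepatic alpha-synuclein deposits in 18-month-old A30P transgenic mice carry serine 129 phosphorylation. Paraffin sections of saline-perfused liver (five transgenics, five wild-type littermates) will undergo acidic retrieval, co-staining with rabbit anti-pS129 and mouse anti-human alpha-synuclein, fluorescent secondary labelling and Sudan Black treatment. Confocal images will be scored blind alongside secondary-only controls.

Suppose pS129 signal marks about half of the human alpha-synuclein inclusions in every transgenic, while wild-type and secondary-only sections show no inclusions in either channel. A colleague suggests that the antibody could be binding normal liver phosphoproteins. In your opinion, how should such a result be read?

The result should be read as good evidence that a substantial subset of hepatic alpha-synuclein deposits in these mice, about half by this staining, carries serine 129 phosphorylation.

The colleague's suggestion is reasonable in principle, since phospho-specific antibodies can recognise similar phosphorylated motifs on other proteins. To explain this result, though, a normal liver phosphoprotein would have to form inclusion-shaped signals, appear only in transgenics and coincide with human alpha-synuclein. Wild-type littermates have the same normal liver proteins and undergo the same retrieval and staining, yet they show no inclusions in either channel. Ordinary cross-reactivity should have appeared there.

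One could rescue the objection by proposing an unrelated phosphoprotein that becomes concentrated in the deposits and happens to bind this antibody. Nothing in the result points to that. The signal lies in structures independently identified as containing the antibody's intended protein, and serine 129 phosphorylation is a characteristic modification of aggregated alpha-synuclein. Phosphorylated alpha-synuclein is by far the simpler explanation.

The rest of the design supports this reading. Blank secondary-only sections argue against autofluorescence or detection of endogenous mouse immunoglobulin, and Sudan Black and perfusion reduce those backgrounds in the first place. The inclusions that stain for human alpha-synuclein alone also provide an internal comparison, because indiscriminate sticking to deposits or bleed-through between channels would tend to mark them all. Blind scoring and agreement across all five transgenics make observer bias or one unusual animal implausible explanations.

I would report the double-positive fraction for each mouse, with representative transgenic and control images acquired at the same settings. The conclusion can be stated directly: about half of the human alpha-synuclein inclusions in the livers of 18-month-old A30P mice contain detectable serine 129 phosphorylation.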